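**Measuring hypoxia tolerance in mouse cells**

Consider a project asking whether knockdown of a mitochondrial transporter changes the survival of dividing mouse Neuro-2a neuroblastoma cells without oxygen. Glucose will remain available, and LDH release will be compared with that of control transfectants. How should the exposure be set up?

LDH escapes when membranes fail, so this comparison needs an exposure that damages cells. In human SK-N-SH neuroblastoma, the customary change to serum-free medium can prevent most hypoxic damage. Findings vary between laboratories, and in Neuro-2a this is a risk to test.

Seed control cells equally, with and without 10% serum, under hypoxia and normoxia. Read LDH daily for three days against each condition's own blank and lysis maximum, subtracting matched normoxic release. Use 10% serum for the knockdown experiment unless serum-free cultures show clear injury of equal or greater size.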